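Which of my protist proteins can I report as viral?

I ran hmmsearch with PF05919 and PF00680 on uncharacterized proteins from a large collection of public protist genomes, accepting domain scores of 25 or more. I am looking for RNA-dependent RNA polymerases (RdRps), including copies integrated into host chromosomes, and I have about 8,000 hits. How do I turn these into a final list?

Most people would tighten the E-value or coverage cutoff, but that cannot be trusted here. The alignments behind these profiles have included reverse transcriptase (RT) relatives, such as group II intron proteins, so RTs can match very well. They are also abundant, and a permissive search might overcount roughly tenfold. That estimate rests on thin evidence, and the RT share among very strong hits is uncertain, so measure yours.

The first three steps matter most.

1. Make a tree from each profile's source alignment. Assign groups to RdRp or RT using members with established functions or domains.
2. If both kinds occur, run hmmbuild on each group separately. If your release is clean, skip the split but still compare your hits with RTs.
3. Search every hit with both profiles and compute D = RdRp bit score − RT bit score. Keep positive D, and set near ties aside as unresolved.
4. Discard any remaining protein with a strong BLAST match to an RT or an RT-like core in PalmScan.
5. Demand at least two more kinds of evidence. You can use a PalmScan RdRp core, a Foldseek bit score above 100 between the predicted structure and an RdRp, a BLASTP bit score above 50 against a known RdRp, an RdRp HMMER domain score above 50, or a branch length below 1.5 to the nearest known RNA virus. These are rules of thumb, and the tests are not independent.

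As a check, process known RTs and RdRps that you withheld from profile building, and let their D values define a near tie. Put RTs in your candidate tree too, since otherwise everything must land beside a virus. Report the number surviving each step.

Don't discard a protein just because it matches an uncharacterized host entry, which could itself be an unlabelled RdRp. Remove or prescreen such entries in your negative controls. Finally, calling a copy integrated takes separate evidence from host flanking DNA.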